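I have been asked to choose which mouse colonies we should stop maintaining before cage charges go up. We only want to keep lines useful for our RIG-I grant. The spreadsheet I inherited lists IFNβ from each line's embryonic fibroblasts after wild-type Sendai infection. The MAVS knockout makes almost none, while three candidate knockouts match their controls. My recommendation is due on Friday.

Keep all three until their fibroblasts have seen other stimuli. That will be my advice, since wild-type Sendai can expose MAVS loss yet miss a partial contributor. The precedent is only one adaptor, but checking is cheaper than rebuilding a colony.

I need wild-type and established C- or V-deficient Sendai side by side, plus Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Besides interferon, I will read IL-6, NF-κB, IRF7 and IRF3. Lines with rescuable defects stay, and I will propose retiring those that respond normally throughout.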